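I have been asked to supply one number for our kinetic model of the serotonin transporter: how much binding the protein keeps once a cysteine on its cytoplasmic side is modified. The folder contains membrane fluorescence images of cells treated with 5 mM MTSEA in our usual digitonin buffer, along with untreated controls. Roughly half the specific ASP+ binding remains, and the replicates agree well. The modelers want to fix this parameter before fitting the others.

I cannot give them one half yet. Inhibition is the fraction modified times the effect of modification, and even millimolar MTSEA can miss cytoplasmic cysteines in poorly permeabilized cells. The true residual could be zero. I will repeat the MTSEA curve at increasing digitonin doses, normalizing each to reagent-free cells at that dose. Then I will take the lowest dose that gives maximal inhibition while specific membrane binding survives in those controls. A residual belongs in the model only if neither more detergent nor more reagent reduces it.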